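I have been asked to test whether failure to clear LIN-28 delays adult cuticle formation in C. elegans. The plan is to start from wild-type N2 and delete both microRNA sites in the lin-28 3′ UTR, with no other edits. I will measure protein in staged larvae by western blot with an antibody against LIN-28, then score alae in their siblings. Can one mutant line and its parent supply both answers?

My first question is whether the way I measure the protein changes what it can do. That would be a concern with a C-terminal GFP knock-in, which has a little less net LIN-28 activity and looks unaffected by this very deletion. With that strain I would need a second, untagged mutant for the cuticle work.

But I am starting from N2, changing only the UTR and detecting the protein with an antibody after lysis. The living worms make native LIN-28. There is no tag to mask anything, and the protein on my blot is the same one that acts in the siblings I score.

What remains is routine care. I will sequence the edit, grow mutant and parent together at one temperature, and collect larvae at matched stages. I will keep the bands within the linear range, normalize to total protein, and express the mutant signal relative to N2. Alae will be scored on coded slides.

I will go ahead with this line and its parent for both measurements.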